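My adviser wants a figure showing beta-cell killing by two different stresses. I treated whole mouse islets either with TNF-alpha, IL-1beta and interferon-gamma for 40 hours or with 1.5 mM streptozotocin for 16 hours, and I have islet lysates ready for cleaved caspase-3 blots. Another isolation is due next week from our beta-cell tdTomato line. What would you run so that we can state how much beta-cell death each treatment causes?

The usual approach is to blot whole islets and credit the signal to beta cells, but a lysate cannot reveal which cells died. Expect those cytokines to kill roughly half the cells, drawn from both populations. Streptozotocin tends to be selective around 1 mM, yet at 1.5 mM it kills almost every cell, whatever GLUT2 uptake would suggest.

Rest next week's islets for 24–48 hours and allot 70–100 per condition. Repeat the cytokines, and test fresh streptozotocin at 0.5, 1.0 and 1.5 mM, each treatment with a time-matched vehicle. The dose evidence is slim, so your own series decides.

Combine each supernatant with its trypsinized islets, add a bright viability dye and counting beads, and run flow cytometry. Score living beta, living non-beta and dead cells, without debris. Dead cells lose tdTomato and cannot be classified.

Provided recovery is comparable, each type's survival is its living share of all cells, dead included, divided by that share in vehicle. Plot both types. Write "selective" only where beta cells decline while non-beta survival holds near one.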